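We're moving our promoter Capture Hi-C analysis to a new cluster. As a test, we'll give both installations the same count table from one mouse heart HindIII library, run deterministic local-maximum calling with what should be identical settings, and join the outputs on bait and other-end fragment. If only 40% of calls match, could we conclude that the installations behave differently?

**Best answer:** Comparing peaks by exact position often misleads, because separate sparse samples put the same summit in slightly different places. Between good replicate libraries, agreement can be under 10% for ChiCMaxima or near 50% for GOTHiC, and higher needn't be better. Labs' experiences vary, so with replicates you would check nearest-call distances and allow around 20 kb, giving up single-enhancer precision.

That scatter requires two different samples of ligation products, however, and both your runs read one count table. However sparse it is, a deterministic calculation should return the same fragments every time.

So yes, 40% would show a difference in software or configuration. Keep the exact join, compare package versions, fragment maps, smoothing spans and window sizes, and rerun until the lists match.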